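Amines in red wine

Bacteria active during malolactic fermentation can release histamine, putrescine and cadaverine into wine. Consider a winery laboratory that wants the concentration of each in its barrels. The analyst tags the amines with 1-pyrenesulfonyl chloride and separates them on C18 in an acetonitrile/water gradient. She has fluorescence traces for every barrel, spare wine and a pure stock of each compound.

Her first task is to learn how many peaks each compound produces. Putrescine and cadaverine yield one apiece, but completely labelled histamine can yield three, so these amines may account for five peaks. The histamine products share a doubly labelled mass and appear to be isomers. Two can elute well ahead of putrescine, where they resemble impurities, and the third closely follows cadaverine. Choosing just one wastes signal and gives a wrong answer whenever its share differs between wine and standard. The pattern has not been widely tested, so each laboratory should map it afresh.

Prepare the derivatives by heating for 15 minutes at 60 °C and about pH 9.6 with a few hundredfold excess of reagent, and stop the reaction with proline. Signal declines from pH 10 upward. Use excitation at 350 nm and emission near 486 nm. This detects the excimer formed between pyrenes on one molecule, which histamine also forms, although its total response is several times weaker than that of putrescine.

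Next, inject each amine separately and compare the full trace with a reagent blank. A peak belongs to the amine if it rises with concentration and has excimer emission. Where possible, check its mass: protonated histamine with two labels lies near m/z 640, and a singly labelled product lies 264 lower. Modify the gradient until cadaverine is resolved from its histamine neighbour by at least 1.5, or cadaverine will read high. Then add together all the verified histamine areas, treating calibrants and wines alike.

Finally, compare the calibration slope in spiked wine with that in pure solution. A matrix can depress the response severalfold, and 1,7-diaminoheptane is not a dependable correction. If the slopes disagree, add known amounts to portions of wine before any extraction, plot area against added concentration, and divide the intercept by the slope. Test recovery with separate spikes, because calibration in matrix may still leave histamine low.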